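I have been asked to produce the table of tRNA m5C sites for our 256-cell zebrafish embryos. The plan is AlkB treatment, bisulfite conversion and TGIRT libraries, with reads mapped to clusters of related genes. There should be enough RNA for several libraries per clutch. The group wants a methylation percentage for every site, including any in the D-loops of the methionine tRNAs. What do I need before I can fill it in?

My first impulse is to compute C/(C+T) everywhere, but that assumes each C in a read began as a cytosine. Elongator Met-CAT pools C20 and U20 members and retains C at that position in early embryos, so I should expect it to turn up. Misread U20 is the likely explanation, as TGIRT often inserts G at what is probably acp3U, but real m5C or incomplete conversion remains possible.

First, I will list the base that every expressed member encodes at each candidate site. Sites with C throughout get ordinary scoring, with the usual watch for poor conversion in stems and over-trimmed leading Ts at 5′ ends. Mixed C/U sites stay blank for now. This sorting matters most.

Second, I will split each clutch's RNA into untreated, AlkB-only and AlkB-plus-bisulfite libraries. The first two show what reads as C without conversion and what AlkB removes. Met-CAT also carries m3C20, although AlkB erases its signature, which makes it a weaker suspect.

Third, I will look for differences between members that survive conversion, such as A versus G. Sorting on position 20 would be circular, and other C/T differences collapse in bisulfite, so I cannot use either.

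Fourth, I will count Cs at the site in each group and library. Pooled retention is about f·m + (1−f)·e, with f the share encoding C, m their resistant fraction, and e the rate at which U members read as C. I may divide by f only if I measure e as negligible. It has to come from this cluster in this sample, since position 20 misincorporation in Ala-TGC/CGC differs about twofold between ovary and eggs.

Then I can fill in the blanks. If U members show C without bisulfite and are its only source afterwards, I enter an artefact. If C members keep C while their neighbours convert, I check for leftover m3C and arrange independent validation. If I cannot tell the members apart, I enter "unresolved C retention" and give no methylation percentage.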